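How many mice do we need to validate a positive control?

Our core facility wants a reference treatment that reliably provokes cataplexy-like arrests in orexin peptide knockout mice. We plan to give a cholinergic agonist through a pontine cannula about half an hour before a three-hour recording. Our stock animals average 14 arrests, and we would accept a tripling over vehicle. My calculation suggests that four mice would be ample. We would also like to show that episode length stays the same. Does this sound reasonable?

Arrest counts can collapse after pontine cannulation and a recent infusion, even when the syringe holds only vehicle. The loss can be around 95%, although intraperitoneal saline causes little or none. Your 14 is therefore probably the wrong input, and so is half of it.

Start from 5%, or 0.7 arrests per session, with 0.28 and 1.4 as your 2% and 10% cases. Expect zeros in half or more of the control recordings.

Next, run a pilot. This rule of thumb has a slim basis in mice lacking both orexin receptors, and your line could differ. Count arrests before implantation, after healing with no infusion, and after vehicle. You will see which stage costs you events and obtain a measured rate to plan with.

Then size a crossover using n = 7.85 × [1/m + 1/(Rm)] / (ln R)², for 80% power at a two-sided 5% level. R is the rate ratio, and m is the expected vehicle total per mouse across sessions. With one session each, tripling from 0.7 takes 13 mice, and your low and high cases take 31 and seven. Run a negative binomial simulation on the pilot data, since variable sessions push these numbers up.

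Give every implanted mouse both treatments in random order, four or five days apart. Fortunately, you want a large increase. A client seeking a halving would need about 70 mice and should first try raising the vehicle rate. Habituation, longer recovery, palatable food and remote infusion are all untested possibilities.

Treat episode length as a separate outcome. Lengths are roughly exponential, so the relative standard error of their mean is about 1/√N for N episodes. Nine vehicle episodes leave an error of a third, too wide to claim equivalence.

Finally, score wheel running and inactivity for broader behavioral changes, and quote the preoperative rate. Tripling gives only about two arrests, so your agonist could partly be reversing the procedure's effect.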